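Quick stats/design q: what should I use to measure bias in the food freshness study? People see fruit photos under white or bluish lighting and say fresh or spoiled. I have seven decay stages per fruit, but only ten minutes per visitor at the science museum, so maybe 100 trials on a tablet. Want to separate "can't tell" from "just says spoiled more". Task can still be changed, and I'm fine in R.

Fit a psychometric curve of "spoiled" responses against decay stage for each lighting, and use the shift in its 50% point as your bias measure. A curve that moves towards fresher stages under blue light means "says spoiled more", while a flatter one means "can't tell". This suits your design better than d′ and c, because the middle stages have no obvious right answer.

Keep the two buttons and run 7 stages × 2 lightings × 6 fruits, giving 84 trials. At four seconds each, that leaves time for consent, four practice trials and a few obvious catch trials. Give each lighting its own block of 42, with a short break between, and start half the visitors on blue. Mixing them may invite people to treat the odd-looking light as the cue for "spoiled", creating the very bias you want to measure. Shuffle stages within blocks, avoid showing the same fruit twice running, and rotate visitors through a pool of 20 or more individual fruits if you can. Pilot on about ten people to check that the stages run from nearly always fresh to nearly always spoiled. I'd budget for 60 to 100 visitors, then refine that by simulation.

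In lme4, centre stage, code light as −0.5 for white and +0.5 for blue, and fit glmer(spoiled ~ stage * light + (stage + light | visitor) + (stage + light | fruit), family = binomial("probit"), data = d). The interaction tests the slope difference, so add it to the random effects too if the model converges. Each lighting's 50% point is minus its intercept divided by its slope, and bootMer will give you an interval for the difference. Check whether that difference depends on block order. If random tapping keeps the curves off floor and ceiling, add a lapse rate in brms.

A shift could mean either that the fruit looks worse or that people become more cautious. That hardly matters if you care about what gets rejected. If your claim is about appearance, show pairs under different lighting, ask whether they look equally decayed, and find the stage difference where "same" peaks.

Lock the tablet's brightness and turn off True Tone, night mode or any adaptive colour, since these alter the very thing you're manipulating.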